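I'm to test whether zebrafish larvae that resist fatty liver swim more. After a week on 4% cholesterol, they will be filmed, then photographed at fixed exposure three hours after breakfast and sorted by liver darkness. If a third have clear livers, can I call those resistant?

Drifting camera settings would be the obvious worry, but exposure is fixed. What bothers me is assigning a negative label from one well-supplied state. A difference that shows only under hardship disappears amid plenty. Mammary cells engineered with oncogenic RAS and other cancer-promoting genes do this in soft agar: given constant growth supplements, they can form colonies with or without the tumour suppressor p53, whose importance emerges after three days of deprivation, possibly because stress engages it.

Breakfast could be my supplement. Around a third of responders look clear when recently fed, so my entire "resistant" group might be susceptible, and the swimming comparison meaningless.

Fasting brings out the opacity, perhaps by moving fat to the liver. I couldn't have guessed the duration: 24 hours adds little, and it takes about 48. So I'll film first, transfer everyone to food-free water, and sort two days later, keeping track of individuals. Plain-diet siblings will fast too, and should remain clear.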